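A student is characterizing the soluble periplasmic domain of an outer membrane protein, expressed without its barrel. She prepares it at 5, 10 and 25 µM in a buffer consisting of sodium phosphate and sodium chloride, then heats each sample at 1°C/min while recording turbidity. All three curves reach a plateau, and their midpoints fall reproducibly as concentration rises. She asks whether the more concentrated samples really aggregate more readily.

The buffer contains no detergent. For a barrel held in micelles, increasing detergent along with protein can raise the midpoint and conceal the effect of protein concentration, so separate fixed-ratio and fixed-detergent series are needed. Here protein is the only variable, and the ordinary interpretation stands: molecules meet more often at higher concentration and aggregate earlier in the ramp. The student should fit a sigmoid to each blank-corrected curve, plot the apparent midpoints against concentration, and use a single concentration and heating rate for later comparisons.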